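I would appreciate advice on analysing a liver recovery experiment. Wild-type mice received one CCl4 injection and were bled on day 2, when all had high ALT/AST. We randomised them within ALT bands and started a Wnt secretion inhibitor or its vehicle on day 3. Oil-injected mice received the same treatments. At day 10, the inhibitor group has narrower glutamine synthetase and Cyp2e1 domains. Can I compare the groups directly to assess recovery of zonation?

Yes, the ordinary comparison is appropriate. Trouble arises when endothelial Wnt secretion is lost before CCl4, as in mice with prior Wls deletion. Those animals can escape detectable injury despite some Cyp2e1 staining, leaving nothing to repair. Your inhibitor began on day 3, so every liver met the CCl4 with normal zonation, and treatment could not have altered the initial insult.

Have someone blind to treatment measure each marker's positive area around several central veins, using fixed thresholds. Average the fields to obtain one value per mouse. Fit a two-way model containing CCl4 exposure, inhibitor treatment and their interaction, and report the differences with confidence intervals. Show the day 2 enzymes as baseline characteristics.

The contrast between your two injured groups estimates how treatment changed the domains present at day 10. The oil groups show how much narrowing the drug causes by itself, and the interaction tests whether its effect differs after injury. You can proceed with the animals and sections you already have.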